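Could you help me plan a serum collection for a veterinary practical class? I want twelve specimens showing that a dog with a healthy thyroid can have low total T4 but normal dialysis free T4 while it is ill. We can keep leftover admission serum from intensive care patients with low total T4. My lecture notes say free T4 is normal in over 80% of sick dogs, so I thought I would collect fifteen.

Be ready to collect thirty or more. Your lecture figure also counts dogs with normal total T4, which inflates the yield. Among your donors, nearly every specimen might qualify, or only about two in five. The limited evidence disagrees for unexplained reasons, and testing conditions can matter greatly, so get your own laboratory's rate for sick euthyroid dogs with low total T4 and divide twelve by that proportion. Before labelling specimens, retest the recovered donors two to four weeks after discharge. Do not present the rejects as hypothyroid examples, because illness alone can lower free T4.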